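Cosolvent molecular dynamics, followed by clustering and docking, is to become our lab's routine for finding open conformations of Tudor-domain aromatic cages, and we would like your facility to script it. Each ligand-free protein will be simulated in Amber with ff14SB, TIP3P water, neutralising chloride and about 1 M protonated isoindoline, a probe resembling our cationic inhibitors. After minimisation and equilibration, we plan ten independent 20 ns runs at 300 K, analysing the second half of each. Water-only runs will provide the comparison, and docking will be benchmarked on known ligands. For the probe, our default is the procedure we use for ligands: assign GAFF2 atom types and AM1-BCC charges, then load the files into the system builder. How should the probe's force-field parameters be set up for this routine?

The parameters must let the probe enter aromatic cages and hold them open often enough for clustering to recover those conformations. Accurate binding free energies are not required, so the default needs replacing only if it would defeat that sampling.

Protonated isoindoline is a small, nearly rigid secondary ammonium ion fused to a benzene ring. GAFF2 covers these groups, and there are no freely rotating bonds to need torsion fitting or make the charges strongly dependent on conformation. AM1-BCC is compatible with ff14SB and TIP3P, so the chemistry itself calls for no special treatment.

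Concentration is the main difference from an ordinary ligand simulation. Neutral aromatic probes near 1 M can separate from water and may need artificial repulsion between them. For a charged probe, the relevant test is whether it remains mostly as single molecules, since small stacks could deplete the free supply without any separate phase appearing. Molar chloride greatly weakens repulsion between cations, while dispersion and burial of the ring faces still favour contact. Theory at this level leaves the outcome open. Computational experiments indicate, on limited evidence, that protonated isoindoline modelled this way is prone to stacking and fails to distribute evenly. Neither the water-only runs nor docking would identify that as the cause of poor cage opening.

The routine should therefore supplement GAFF2 and AM1-BCC with a repulsive site at the aromatic ring centre. This dummy atom carries no charge and interacts only with its counterparts on other probes, using Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber expects the half-distance, 6 Å, and the cross terms generated by its combining rules must be explicitly zeroed.

To validate the setup, calculate ring-centre radial distributions for a small box before and after the change. The corrected curve should lack a stacking peak and level off near one, after which the ten replicas can proceed.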